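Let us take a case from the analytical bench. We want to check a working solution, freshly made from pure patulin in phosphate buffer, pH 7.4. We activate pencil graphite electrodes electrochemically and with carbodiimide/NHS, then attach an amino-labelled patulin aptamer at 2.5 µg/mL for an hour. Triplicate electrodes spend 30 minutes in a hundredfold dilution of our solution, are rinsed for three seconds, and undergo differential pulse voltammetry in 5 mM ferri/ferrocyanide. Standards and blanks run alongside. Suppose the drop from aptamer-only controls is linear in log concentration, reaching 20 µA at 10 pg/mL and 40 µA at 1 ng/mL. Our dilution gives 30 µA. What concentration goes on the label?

Let's start with what the electrode senses. Material captured at the surface hinders ferri/ferrocyanide electron transfer, so the peak current falls. That drop carries no chemical identity, and we might wonder whether another mycotoxin could bind the aptamer or stick to the graphite and pass for patulin. But we made this solution from pure patulin and buffer, so there is no source for one. A trace impurity would have to give a response rivalling that of patulin itself, which is implausible, and our blanks cover any effect of the buffer.

Next we ask whether patulin survives at pH 7.4. Its lactone is less stable here than in acid, but substantial loss at room temperature takes roughly days. With a fresh solution and a 30-minute incubation, we should lose very little.

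Now we read the curve. Going from 10 pg/mL to 1 ng/mL spans two decades and 20 µA, giving 10 µA per decade. Our 30 µA drop sits one decade above 10 pg/mL, so the dilution contains 100 pg/mL. Multiplying by a hundred, we label the working solution 10 ng/mL patulin, about 65 nM, and add the preparation date because it will not keep indefinitely in this buffer.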